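A hasty reader of a poly(lactic acid) calorimetry trace would assign crystals grown below 100 °C to the disordered form, as in the pure polymer. With enough polyethylene glycol added, the ordered form grows there instead. The wrong reference heat then turns 30% crystallinity into about 39%.

My other reading was on surface sampling. Swabbing steel gives nearly as many bacterial colonies as pressing gel onto it, but swabbing copper gives far fewer, probably because injured cells die during recovery. Trusting the steel relationship flatters copper. In each case, a benchmark has outlived the conditions that made it true.

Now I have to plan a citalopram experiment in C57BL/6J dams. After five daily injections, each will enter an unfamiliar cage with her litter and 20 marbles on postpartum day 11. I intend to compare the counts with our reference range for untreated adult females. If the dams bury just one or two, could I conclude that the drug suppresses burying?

My range comes from nonlactating mice tested singly, which correspond to the pure polymer and the steel. It will credit the dams with their high baseline, and I'll attribute any shortfall to treatment. The resemblance is one of reasoning only, so I need the specific fact: untreated dams of this strain bury about one marble when their pups are there. An unfamiliar cage doesn't change that. My apparent success could occur with no drug at all.

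Adding matched controls, as one would for copper, only partly helps, since both groups would sit at the floor. I'll include vehicle dams and also take every litter to a warm place in another room, 30 minutes before the 20-minute test. Only if vehicle dams then bury well can low counts indicate suppression. I won't take the expected drug effect from nulliparous females either, because 5 mg/kg daily for five days can leave them unchanged while reducing separated dams to about the pups-present level.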